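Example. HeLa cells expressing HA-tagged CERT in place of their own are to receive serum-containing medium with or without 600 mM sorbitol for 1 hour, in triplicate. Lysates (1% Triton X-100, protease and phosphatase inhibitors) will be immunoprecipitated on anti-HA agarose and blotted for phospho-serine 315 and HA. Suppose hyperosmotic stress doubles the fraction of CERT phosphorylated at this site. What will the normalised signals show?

I picture a HeLa cell as the medium reaches roughly 900 mOsm. It loses water within a minute or two, activates stress kinases over the following minutes, and is still shrunken and signalling at one hour. That is generally too early for extensive death, so the cells harvested should still be in the state of interest.

Could it be responding to sorbitol's chemistry? Sorbitol is non-reducing and crosses the membrane slowly, so metabolism would have to rival a threefold osmotic jump using the little that enters in an hour. I find that unlikely, and it would not alter the ratio produced by a given change in phosphorylation.

At harvest, a long isotonic wash could let the cell swell and begin reversing the signal, but a quick, ice-cold rinse gives it little opportunity. Triton then dissolves the membranes holding CERT while the inhibitors protect its phosphate. The HA tag captures both forms, and normalising to HA corrects for differences in recovery.

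I expect the phospho-serine 315 to HA ratio to be about twice as high with sorbitol, or about 2 with untreated cells set to 1, provided both blots are in their linear range. Total HA signal should be similar.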